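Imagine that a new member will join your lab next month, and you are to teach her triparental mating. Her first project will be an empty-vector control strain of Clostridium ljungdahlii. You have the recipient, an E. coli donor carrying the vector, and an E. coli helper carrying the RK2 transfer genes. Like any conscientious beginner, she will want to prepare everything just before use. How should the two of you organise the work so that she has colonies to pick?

The colonies she hopes to see come from recipients that touched an E. coli cell on the mating plate, took up the vector, and then grew under selection. Only a few recipients in a million typically manage that, and if she tries the mating in liquid, it will fail.

Now, here is where her good habits work against her. In this system, newly poured plates give fewer transconjugants than old, well-dried ones. A generous spreading volume also gives fewer, even with exactly the same cells. Put 100 µL on a two-day-old plate and you do about as well as with 1 mL on a two-week-old plate. Put 100 µL on the old plate and you beat both. Probably the dry agar draws off liquid and keeps cells in contact, though that is only the likely explanation.

So your teaching begins about two weeks before the mating, when you pour rich agar without antibiotics. See that it is well dried and anaerobic by the time she needs it.

On the day, give her enough cells. A workable recipe is 40 mL of recipient at an OD600 of 0.2 to 0.3, with 40 mL of donor and 10 mL of helper, each at 0.2 to 0.5. Have her wash the E. coli free of antibiotics and oxygen, then resuspend them in 100 to 200 µL of anaerobic medium. She loosens the recipient pellet in the liquid left in its tube, mixes everything, and spreads about 100 µL per plate.

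The plates spend 12 to 20 hours at 37 °C without oxygen, and the mixture dries completely. Then she harvests. Since new transconjugants can struggle on a surface, she can embed them in selective medium containing 1.5% low-melting-point agarose at about 37 °C.

Pour her plates before she arrives, and when she reaches for extra medium to thin that thick suspension, tell her to spread it as it is.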